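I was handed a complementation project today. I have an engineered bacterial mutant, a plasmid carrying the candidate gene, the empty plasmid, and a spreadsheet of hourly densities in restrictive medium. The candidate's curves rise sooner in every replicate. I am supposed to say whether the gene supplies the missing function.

What I actually know is that two cultures differ. Either the gene helps or the empty plasmid hurts, and both would replicate nicely. The second happens in GR536, where pBAD30 promotes ϕ80 prophage lysis that eases when the cloning site is disrupted or the host's resistance cassettes are removed. That is just one pairing, so I should test mine before doubting it.

My priority is two extra cultures: the bare host and one carrying a dead version of the gene. If they keep pace with the candidate, the rescue is probably spurious.

The spreadsheet could easily miss a brief crash. I'll collect points six minutes apart and view them on a linear scale, especially under OD600 0.25. I'll run fully supplemented medium too, where starvation shouldn't explain a crash. Around any stall, I'll plate for survivors and titre cleared supernatant on a sensitive lawn.

If the empty plasmid passes, I'll keep it. Otherwise I'll switch to the dead insert, after confirming that it behaves like the bare host. I'll report complementation only for an advantage over sound controls that depends on the restriction.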